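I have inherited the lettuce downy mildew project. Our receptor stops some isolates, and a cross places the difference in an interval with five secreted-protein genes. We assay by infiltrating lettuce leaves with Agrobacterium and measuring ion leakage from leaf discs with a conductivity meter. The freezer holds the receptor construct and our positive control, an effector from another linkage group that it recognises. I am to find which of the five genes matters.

That positive control bothers me. If colonising isolates also express it intact, mapping could never see it, and my interval may encode something that suppresses the response. A suppressor paired with the receptor alone would look like empty vector, because there would be no death to prevent.

I will check the effector in both isolate groups and clone both parental alleles of every candidate. Once receptor plus effector reliably causes leakage, my first screen will include receptor alone (B), receptor plus effector (D), receptor plus each allele, and receptor plus effector plus each allele (S). Matching patches without receptor will reveal toxicity. A neutral strain will keep total bacterial density equal, with the effector dose fixed.

Death raises conductivity, but fractional rescue is still (S − D)/(B − D), calculated within each plant. I am looking for a colonising allele that lowers leakage, even partly, while its counterpart does not and neither shifts the baseline. Receptor-dependent leakage from only the blocked parent's allele would instead mean ordinary recognition. Either answer must then predict our other isolates' phenotypes.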